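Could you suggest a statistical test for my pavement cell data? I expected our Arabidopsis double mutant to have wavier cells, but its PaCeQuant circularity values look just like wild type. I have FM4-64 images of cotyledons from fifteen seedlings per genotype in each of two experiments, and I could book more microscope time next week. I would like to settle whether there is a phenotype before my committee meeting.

First, resample your existing images: blind to genotype, outline in ImageJ every complete, in-focus cell touching each field's diagonal. PaCeQuant can overlook large, highly lobed cells, making a wavier mutant look normal, and neither another test nor more imaging would fix that. Evidence for this is limited, so check whether the traced cells it missed are more lobed than those it found. Estimate the circularity difference by both methods, with seedlings as replicates. If detection depends on shape or the estimates disagree, trust your tracings. Report unchanged lobing only if their confidence interval excludes a meaningful effect.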